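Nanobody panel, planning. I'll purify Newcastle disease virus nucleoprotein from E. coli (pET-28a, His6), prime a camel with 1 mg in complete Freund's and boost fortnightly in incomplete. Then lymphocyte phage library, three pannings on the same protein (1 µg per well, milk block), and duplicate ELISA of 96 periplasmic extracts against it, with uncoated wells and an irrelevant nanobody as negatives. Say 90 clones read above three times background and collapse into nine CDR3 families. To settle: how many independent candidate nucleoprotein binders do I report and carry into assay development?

The same His-tagged preparation serves for immunization, panning and screening, so a clone recognizing the tag or an E. coli contaminant would also pass both negatives. Could that account for much of the panel? It would need those minor targets to outcompete nucleoprotein. In a reasonably pure preparation, nearly all the coated material is nucleoprotein, a strongly immunogenic protein of roughly 55 kDa, while His6 is a small and usually weak epitope. A stray family is possible, but that is ordinary attrition for a candidate list, and routine specificity testing during assay development will reveal it.

The count depends on sequence. Three pannings amplify successful clones, so the 90 positives include many repeats and close relatives. Distinct CDR3 families are the practical measure of independent lineages, although several may recognize the same epitope.

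I'll report nine independent candidate binders, from 90 positive clones out of 96, and carry forward one well-expressed, strongly reacting representative of each family.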